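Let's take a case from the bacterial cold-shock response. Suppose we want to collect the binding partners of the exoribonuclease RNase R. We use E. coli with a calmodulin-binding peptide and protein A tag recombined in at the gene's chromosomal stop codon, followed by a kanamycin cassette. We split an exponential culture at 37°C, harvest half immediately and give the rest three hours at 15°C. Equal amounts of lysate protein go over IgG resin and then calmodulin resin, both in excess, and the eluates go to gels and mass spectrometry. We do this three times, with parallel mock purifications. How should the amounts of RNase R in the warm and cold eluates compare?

The starting point is how much RNase R each lysate contains. The enzyme is cold-induced, rising severalfold after a temperature downshift because its transcript is stabilised and the protein, which is short-lived during exponential growth at 37°C, becomes much more stable. Three hours at 15°C allows ample time for accumulation. With equal protein input and both resins in excess, recovery should roughly follow its share of total protein.

The main concern is whether the tagged allele retains this regulation. Rapid turnover in warm cells involves tmRNA and SmpB binding the C-terminal region of RNase R, so a bulky tag there could stabilise the protein and raise the warm baseline. The cassette also alters the downstream part of the transcript. However, the fusion keeps the native promoter, upstream sequences and entire coding region, including that binding region. To erase the difference, the insertion would have to largely abolish both the control of protein turnover and the cold response of the message. A somewhat altered fold change is plausible, but loss of induction is unlikely.

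A second possibility is that cold-shocked RNase R is recovered less efficiently, for example because it associates with ribosomes. That would require a severalfold loss confined to the cold sample. The tag is designed for capturing complexes, and ordinary lysate clarification leaves ribosomes in solution, so nothing described suggests a loss of that size.

The cold eluate should therefore contain clearly more RNase R than the warm one, roughly severalfold, seen as a stronger band and higher summed peptide intensity, with essentially none in the mocks. When comparing partners, their signals should be considered relative to recovered bait, since more of a partner in the cold eluate may simply reflect more RNase R.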